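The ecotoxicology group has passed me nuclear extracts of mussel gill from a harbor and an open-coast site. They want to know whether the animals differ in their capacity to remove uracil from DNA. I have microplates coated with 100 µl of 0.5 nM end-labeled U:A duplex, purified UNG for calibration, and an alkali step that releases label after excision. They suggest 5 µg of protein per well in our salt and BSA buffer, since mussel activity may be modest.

Five micrograms of nuclear protein is a lot to put on so little DNA. Proteins other than the glycosylase are likely to occupy the duplex and keep the enzyme out. With nothing else for them to bind, I would expect weak excision that worsens above roughly 0.5 µg, alongside a perfectly good calibration. I might then blame the mussels for a fault in my buffer. Neither salt nor BSA can be trusted to prevent it.

First, and most important, I will put competitor in every sample and calibrator, beginning with 1 µg/ml herring sperm DNA and 100 mM NaCl.

Second, I will vary its concentration at my top extract load and keep the smallest amount that gives full cleavage while leaving the calibrators unchanged. The 0.5 µg figure is thinly supported and may not transfer to gill, especially if these preparations carry their own DNA.

Third, I will check access directly. Some wells get extract, then excess UNG, then alkali. They should lose as much label as UNG-treated wells that had no extract. A shortfall would suggest the duplex is still covered, though it would not tell me by what.

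Fourth, I will fit the calibrators to y = A·exp(−Bx) + C, with y as retained signal and x as activity. Samples convert by x = −ln[(y − C)/A]/B. Anything near the plateau gets diluted and repeated.

Fifth, I will dilute extracts from both sites and choose a load within the proportional range of each. Falling activity per microgram sends me back to the access check. If activity is proportional but small, I can try U:G, which is generally processed around five times faster, although I would need to confirm that in mussels.

Sixth, lesion-free duplex must survive the extract, and uracil glycosylase inhibitor should remove most activity if UNG dominates in this tissue. Then I can compare the sites.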